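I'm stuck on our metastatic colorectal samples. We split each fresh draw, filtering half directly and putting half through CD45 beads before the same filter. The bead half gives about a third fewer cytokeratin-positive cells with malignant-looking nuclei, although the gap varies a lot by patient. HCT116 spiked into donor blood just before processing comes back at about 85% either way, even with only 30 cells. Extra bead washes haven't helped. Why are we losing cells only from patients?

Most likely, the beads are removing patient CTCs that carry CD45 themselves or are attached to leukocytes. Colorectal CTCs can be CD45-positive, possibly by taking up leukocyte vesicles over hours. Freshly spiked HCT116 cells have little chance to acquire CD45 or form clusters. Either would explain the variation between patients and why washing doesn't help. Less likely, fragile patient cells break during the extra handling.

First, recheck your direct filters for CD45 on single tumor cells and for attached leukocytes, and see whether either tracks each patient's gap. On the next few draws with enough cells, keep the bead fraction and stain it for cytokeratin, CD45 and DAPI, using a CD45 clone the beads don't block. Add a mock arm with identical handling but no beads, and pool results, since small counts are noisy.

Single double-positive cells on the beads suggest direct capture, while tumor cells attached to bead-coated leukocytes indicate clusters. Loss in the mock arm points to damage, so shorten processing and mix and spin more gently. Before counting double-positive cells, compare with healthy blood and check CDX2, a macrophage marker such as CD68 and ideally copy number. For a better spike, culture HCT116 with leukocytes across a permeable insert for about 16 hours and confirm they gain CD45.

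If either kind of capture is responsible, filter directly and identify leukocytes with pooled CD3, CD14, CD16, CD19, CD20 and CD56, keeping CD45 separate. Some CTCs carry these too, so verify suspicious cells before rejecting them. Score CD45-positive CTCs and clusters separately, and don't apply a fixed correction. If you need purity for sequencing, pick cells from the filter or recover them from the bead fraction too.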